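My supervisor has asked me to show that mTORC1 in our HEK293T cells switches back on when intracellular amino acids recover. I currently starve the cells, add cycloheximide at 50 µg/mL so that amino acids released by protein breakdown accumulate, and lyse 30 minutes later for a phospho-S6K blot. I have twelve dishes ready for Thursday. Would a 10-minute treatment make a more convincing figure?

Shortening the pulse may not be enough. Cycloheximide cuts off production of NPRL2, a GATOR1 component that keeps mTORC1 quiet during starvation. With the roughly 15-minute half-life of the tagged, overexpressed protein, the fraction left at 10 minutes is 2^(−10/15), so over a third would already be gone. Endogenous NPRL2 may be more durable, especially within its complex, and its role in the activation is unproven. Still, you could not credit amino acids alone.

On Thursday, leave the drug out. Starve all twelve dishes of amino acids for 50 minutes, with dialyzed serum if needed. Give six a warm, neutral mixture that restores normal amino acid levels, including glutamine, and mock-treat six. Keep serum and glucose identical. Lyse at 10 minutes and compare phospho-T389 normalized to total S6K.

If your supervisor requires cycloheximide, sample it against vehicle at 0, 5, 10, 15 and 30 minutes, tracking NPRL2 with a depletion-validated antibody. Unless measured amino acids and phosphorylation climb before NPRL2 declines, label the figure as a response to translation inhibition.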